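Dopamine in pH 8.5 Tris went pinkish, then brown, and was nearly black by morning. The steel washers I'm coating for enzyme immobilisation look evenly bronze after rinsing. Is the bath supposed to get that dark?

Yes, that's exactly what it should do. Dopamine oxidises through pink and brown to black as polydopamine particles form in the liquid, while only a very thin film deposits on the metal. An even bronze colour that survives rinsing is a good sign, so carry on with the enzyme.

1. Rinse in deionised water until nothing dark comes off. A minute or two in a sonic bath removes loose particles that could later shed and take enzyme with them.

2. Add the enzyme at about 0.5 to 1 mg/mL in phosphate buffer at pH 7.5 to 8, if it tolerates that. Avoid Tris, glycine and thiols at this stage, as they compete for the surface.

3. Mix gently overnight at 4 °C, or for a few hours at room temperature for a robust enzyme. Hanging the washers on nylon line keeps both faces exposed.

4. Wash until the rinses show no activity, then store them cold in buffer.

Run a coated washer without enzyme as your activity blank, since polydopamine can react with redox-based substrates. It also gives a false signal in BCA, so estimate loading by Bradford on the enzyme solution before and after, including the washes. Make the dopamine bath fresh for each batch, as the black one is largely spent.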